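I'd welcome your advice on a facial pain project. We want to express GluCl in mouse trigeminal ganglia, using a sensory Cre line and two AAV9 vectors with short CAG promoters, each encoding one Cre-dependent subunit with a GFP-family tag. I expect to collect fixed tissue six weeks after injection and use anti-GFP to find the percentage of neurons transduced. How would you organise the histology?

Pilot the antibody against uninjected ganglia under identical imaging, and store neighbouring sections RNase-free. In mouse dorsal root ganglia these vectors yield functional channels but faint, hard-to-score staining, whose cause is unresolved. Your trigeminal tissue may behave similarly. RNAscope makes the spinal ganglia countable, though superior accuracy hasn't been established.

Stay with anti-GFP if positive cells form a clearly separate group. If they don't, count tag mRNA using the RNAscope eGFP probe, with your cutoff two standard deviations above the mean negative-probe background. Either way, include injected Cre-negative mice to quantify leak.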